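A hasty crystallographer, seeing a phosphate in the groove of the protein 14-3-3, would credit it to the peptide motif fused there for study. Yet the groove can hold the connecting linker, lying backwards, probably because the kinase supplied to phosphorylate the motif also phosphorylates the linker.

Plant chemists can be misled similarly. Mild acidity in an unbuffered extract turns a precursor, arogenate, into phenylalanine, which then reads high. In both cases, preparation appears to give an overlooked bystander the signature of the target.

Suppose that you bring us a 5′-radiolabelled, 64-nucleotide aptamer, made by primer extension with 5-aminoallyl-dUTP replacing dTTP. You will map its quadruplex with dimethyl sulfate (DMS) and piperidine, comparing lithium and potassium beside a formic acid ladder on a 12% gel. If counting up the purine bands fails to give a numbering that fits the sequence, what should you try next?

Before ordering another gel, consider that your count trusts reactive chemicals to pick out certain targets in a molecule that also carries something unusual. Such treatments often reach further than intended, and their extra products get the expected products' names.

Here the bystander, like the linker or arogenate, is aminoallyl-dU. Each band it contributes pushes your later assignments toward the 3′ end, by one purine in the ladder or one guanine in a DMS lane. Keeping the plant extract alkaline protects its arogenate, but no equivalent cure is established here, where the mechanism is unknown.

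We recommend rereading the gel you have. Aminoallyl-dU is cleaved in both reactions after piperidine, so assign ladder bands to A, G and aminoallyl-dU, and DMS bands to G and aminoallyl-dU. List the expected bands, and anchor on a distinctive cluster, since the shortest fragments may be lost. Score protection only at guanines. If doubt remains, probe the same sequence made with thymine, which should lack the extra bands, and compare patterns rather than exact mobilities.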